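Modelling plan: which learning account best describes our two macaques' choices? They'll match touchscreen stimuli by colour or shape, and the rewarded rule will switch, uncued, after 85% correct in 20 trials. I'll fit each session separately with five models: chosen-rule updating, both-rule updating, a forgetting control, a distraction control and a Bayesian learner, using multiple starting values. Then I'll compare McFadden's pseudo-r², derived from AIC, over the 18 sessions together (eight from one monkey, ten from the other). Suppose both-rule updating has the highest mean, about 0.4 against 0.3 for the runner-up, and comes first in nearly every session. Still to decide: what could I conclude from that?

With two animals, it is worth asking whether one could be carrying the pooled advantage. That would require the other monkey's sessions to be mostly ties or losses. Yet each contributes at least eight of the 18 sessions, so coming first in nearly every session means winning most of them in both monkeys. The margin might differ between animals, but the ranking is not a product of pooling.

Extra flexibility is also an unlikely explanation. Your measure already includes the AIC penalty, and the gap is large. As a rough example, a session of 300 two-way choices has a chance log-likelihood of about −208, so a pseudo-r² difference of 0.1 corresponds to about 40 AIC units. A stricter penalty on one or two additional parameters would not reverse that.

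You could conclude that both-rule updating describes these two monkeys' choices best among the five models tested, clearly and consistently across sessions. That supports the account in which feedback changes the value of the unchosen rule as well as the chosen one. Report the means and session wins for each monkey alongside the pooled result. Keep the claim to these animals and candidates, since the comparison does not establish a neural mechanism, and remember that 0.4 is a penalised likelihood improvement over the null model, not 40% of variance explained.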